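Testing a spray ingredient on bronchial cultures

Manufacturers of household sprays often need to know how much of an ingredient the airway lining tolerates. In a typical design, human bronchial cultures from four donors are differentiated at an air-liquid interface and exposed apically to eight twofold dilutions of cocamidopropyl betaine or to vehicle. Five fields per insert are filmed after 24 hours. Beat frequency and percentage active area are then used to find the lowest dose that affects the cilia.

Common practice accepts any frequency from a sufficiently active field. However, both values derive from the same intensity fluctuations, and both can rebound at lethal doses, making the ingredient seem milder than it is.

Let tissue survival govern the analysis. Sample basolateral medium for lactate dehydrogenase (LDH), film, wash, read resistance and perform a resazurin assay, then section representative inserts. Express viability as 100 × (sample − blank)/(vehicle − blank), matching donor and run.

An insert counts as destroyed when viability is below 50% and LDH, barrier collapse or histology agrees. Resistance or LDH alone is insufficient. The cutoff is unvalidated, so check it against pilot sections before fixing it.

Destroyed inserts enter neither fit and are reported as cytotoxic, with their own plotting symbol. Survivors contribute their active area, however low, but contribute frequency only when beating is visible and area exceeds background noise. Where few doses remain, state the highest no-effect and lowest effect doses. Assess robustness by refitting with 30% and 70% cutoffs and with every insert.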